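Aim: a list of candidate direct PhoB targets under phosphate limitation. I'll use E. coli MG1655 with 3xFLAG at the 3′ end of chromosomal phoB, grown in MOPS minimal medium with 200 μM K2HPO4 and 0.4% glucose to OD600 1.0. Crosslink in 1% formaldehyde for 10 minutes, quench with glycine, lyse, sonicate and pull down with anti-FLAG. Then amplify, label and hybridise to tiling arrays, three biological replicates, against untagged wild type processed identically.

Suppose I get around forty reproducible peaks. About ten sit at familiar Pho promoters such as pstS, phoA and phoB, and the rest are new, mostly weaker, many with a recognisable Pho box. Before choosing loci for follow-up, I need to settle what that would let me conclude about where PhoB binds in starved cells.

My first question is whether the medium really leaves these cells starved. At roughly 3% phosphorus by dry weight, 200 μM phosphate supports about 0.2 g of cells per litre, or an OD600 around 0.5. By OD 1.0 they should have exhausted it and be stretching their internal supply, with glucose to spare. MOPS adds no phosphate, and occupancy at pstS, phoA and phoB agrees with an induced regulon.

Next I wonder what the tag does besides bind antibody. It sits beside PhoB's DNA-binding domain, its lysines can react with formaldehyde, and the insertion lies just upstream of phoR. It could therefore weaken binding, reduce recovery or disturb regulation. A severe defect, though, would hardly give about ten familiar promoters plus new sites bearing the right motif. A mild one would mostly cost me weak sites, so the list may be incomplete.

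Could crosslinking, antibody or amplification create the new peaks? The identically processed untagged strain accounts for antibody cross-reactivity, bead binding and most fragmentation and amplification bias. It cannot fully account for tagged PhoB being trapped incidentally at heavily transcribed DNA. That could explain a few weak peaks, but it would not preferentially place them over Pho boxes. Because the motif is degenerate and AT-rich, I would give most weight to good matches near peak centres.

I would conclude that PhoB occupies the familiar promoters and probably many additional sites in phosphate-starved cells, making this a sound list of candidate direct targets. Weaker peaks are what I would expect from lower-affinity sites, although height is only a rough guide to occupancy. I would prioritise new peaks with central Pho boxes near promoters and rank motif-free peaks on highly expressed genes last. ChIP-qPCR, box mutation and expression in wild type versus a phoB deletion would then show which binding events regulate transcription.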